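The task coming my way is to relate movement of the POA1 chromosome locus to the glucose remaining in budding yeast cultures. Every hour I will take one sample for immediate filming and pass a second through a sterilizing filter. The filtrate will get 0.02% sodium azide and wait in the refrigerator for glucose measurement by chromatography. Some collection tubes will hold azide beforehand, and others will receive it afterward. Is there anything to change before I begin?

I should run this as planned and add azide to the tubes in either order. I would have to standardize delivery if I were dosing the yeast I film, because in glucose-grown budding yeast, 0.02% azide slows POA1 roughly twice as much when added directly as when given after a sugar-free wash. Here it goes only into cell-free filtrate, where it prevents spoilage. The filmed cells never encounter it. I will fit an effective diffusion coefficient for each hour and plot it against the glucose concentration in the matching tube.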